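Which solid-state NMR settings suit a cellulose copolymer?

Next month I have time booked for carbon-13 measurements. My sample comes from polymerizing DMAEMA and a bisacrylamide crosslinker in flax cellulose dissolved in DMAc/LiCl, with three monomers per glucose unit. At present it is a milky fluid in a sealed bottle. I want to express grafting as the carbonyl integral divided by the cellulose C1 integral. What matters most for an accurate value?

Best answer: The natural first move is to optimize the relaxation delay, but even perfect integrals count carbonyls in unattached PDMAEMA microgel, which can outweigh the graft.

These insoluble particles are around 30 µm wide and removable only before water regenerates the cellulose around them. Add four volumes of DMAc/LiCl, centrifuge (about 1,450 × g, 10 minutes), and filter the liquid through 10–16 µm pores. Precipitate that filtrate, wash it thoroughly and dry it for the rotor. Run an unseparated portion as well to see the bias. Neither spectrum alone demonstrates covalent grafting.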